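A whey protein peak can get bigger when you treat milk with transglutaminase. Now, that enzyme links existing proteins together. It can't make whey protein. Probably the linked products come off the chromatography column at the same moment, hiding a real loss. A detector adds up whatever arrives together, whatever label we put on the peak.

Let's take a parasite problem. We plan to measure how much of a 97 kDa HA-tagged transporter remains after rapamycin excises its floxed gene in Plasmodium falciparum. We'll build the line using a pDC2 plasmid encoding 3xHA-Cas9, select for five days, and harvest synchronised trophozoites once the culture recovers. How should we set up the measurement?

Notice that our handle on this protein is shared with another, leaving only mobility to separate them. When something steady travels with something disappearing, you underestimate the loss. The transporter is our whey protein, and Cas9 material may fill its place on a blot. We could discard a perfectly good knockout.

You have to know that this Cas9 can stay expressed after brief selection, giving anti-HA bands at about 168 kDa and, presumably through breakdown, 95 kDa. The untransfected parent shows you neither. So load four stage-matched lanes: parent, DMSO-treated, rapamycin-treated, and a line with tagged Cas9 as its only HA protein. Make sure that last lane shows the 168 kDa band. Confirm excision by PCR, run the gel long, and quantify only the band that both controls lack and excision removes.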